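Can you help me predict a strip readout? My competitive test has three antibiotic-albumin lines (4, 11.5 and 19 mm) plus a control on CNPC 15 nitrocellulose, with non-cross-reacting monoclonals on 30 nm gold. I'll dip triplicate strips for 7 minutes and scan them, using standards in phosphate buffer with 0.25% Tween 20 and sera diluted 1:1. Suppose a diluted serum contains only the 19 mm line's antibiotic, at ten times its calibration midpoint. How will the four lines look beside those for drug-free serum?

Let's follow the gold up the strip. Free antibiotic occupies its own antibody, so those particles pass the matching antibiotic-albumin line without sticking. At ten times the midpoint, a simple competition curve leaves us roughly 1/11 of the blank signal, with the exact amount depending on the slope. The other two antibodies remain free to bind their lines.

Now suppose we got a wrong answer despite good standards and a good control line. What would those miss? The standards are in buffer, and the control only tells us that gold arrived, so serum could have wicked more slowly and changed the reaction time. To spoil this reading, it would have to keep much of the gold from reaching 19 mm within seven minutes, or shift the midpoint several-fold. Serum diluted 1:1 is only roughly 1.2 to 1.4 times as viscous as buffer, and on this fast membrane we expect the front to pass 19 mm within about a minute. We have ample time, and our drug-free serum experiences much the same slowing. It could modestly bias a concentration read from the buffer curve, but it should not change the pattern.

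We could also miss binding of the drug to serum albumin, which lowers the free concentration. We would need about 90% to remain unavailable just to bring us back to the midpoint. That is unlikely for most antibiotics in half-strength serum, particularly as weak, reversible albumin binding releases drug as the antibody takes it up.

So we expect drug-free serum to give four red lines, though not necessarily equally dark ones. With the positive serum, the 19 mm line should be very faint or invisible, at roughly a tenth of its drug-free intensity. The 4 and 11.5 mm lines should look essentially unchanged, and the control should remain clear, possibly slightly darker because more gold reaches it.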